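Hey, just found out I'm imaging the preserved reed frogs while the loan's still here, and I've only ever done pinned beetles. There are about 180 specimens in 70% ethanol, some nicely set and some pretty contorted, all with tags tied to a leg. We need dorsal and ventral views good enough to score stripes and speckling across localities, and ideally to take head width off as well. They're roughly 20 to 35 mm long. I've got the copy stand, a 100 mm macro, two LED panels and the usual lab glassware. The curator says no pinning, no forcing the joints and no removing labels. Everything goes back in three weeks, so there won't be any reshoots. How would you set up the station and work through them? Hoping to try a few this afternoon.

Photograph them fully submerged in 70% ethanol, which removes most glare and stops them drying. Use a flat-bottomed glass dish over matt grey card, with about 5 mm of fluid above the frog. Ventilate well and keep electrics away from spills.

Level the camera and put the panels on either side at 30 to 45 degrees. Black card with a hole for the lens kills reflections. Start at f/11 and ISO 100, shooting RAW with manual exposure, fixed white balance and a remote release. Frame for your largest specimen and keep that magnification. Include the catalogue number, a grey reference and an ethanol-proof scale submerged at jaw height, since a scale outside the fluid or at another depth biases measurements.

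Work one jar at a time. Photograph the tag, then the dorsal and ventral views, brushing off bubbles and letting ripples settle. Lay the tag aside on its thread, and prop the frog with glass slides without pressing on it. For contorted specimens, tilt the whole animal to level the trunk, add oblique views of hidden skin, and take a separate frame with the head level. Use a short focus stack if one frame won't cover the depth. If the curator agrees, take head width with calipers at the jaw angles too, as that is more dependable for twisted animals.

This afternoon, try five, including your worst. Reposition and reshoot each, then actually score the patterns and check that head widths repeat within about 0.2 mm. If immersion proves awkward, blot gently and shoot in air with diffused light, returning each within a minute or two.

At roughly ten minutes each, allow 30 hours. Change the ethanol when it yellows, check focus before each frog goes back, and back up daily. Aim to finish in two weeks, leaving the third for retakes while you still have them.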